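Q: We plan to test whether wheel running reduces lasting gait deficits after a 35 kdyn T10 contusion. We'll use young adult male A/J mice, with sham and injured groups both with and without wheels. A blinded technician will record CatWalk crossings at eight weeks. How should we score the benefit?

Best answer: Observer bias is the usual concern, but your blinding covers it. I'd look instead at your reliance on one inbred stock to define normal. Such stocks carry their own defects, which can distort an effect even against matched controls. One standard yeast strain has a broken nutrient-signalling gene that makes certain deletions seem far more important to colony shape than they are.

Your strain happens to distort things the other way. Uninjured A/J mice have abnormal print positions and a regularity index near 50%. Probably for that reason, mild contusion barely registers on either, leaving exercise no visible deficit to repair.

Make girdle support your primary outcome: the percentage of time on only the forepaws or only the hindpaws. Make four-paw support secondary. Pilot both in sedentary sham and injured mice, averaging at least three uninterrupted crossings each. Then test, two-sided, whether running narrows that gap, and whether the result survives adjustment for speed.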